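# A final root length can hide drug inhibition that fades

When you compare drug sensitivity by growing seedlings on treated plates for several days, a single final measurement can miss an effect that wears off. In wild-type Arabidopsis transferred to vertical Phytagel plates, inhibition of root growth by 10 µM rapamycin disappears after one or two days, and the six-day total shows almost no effect. The total understates the early response because it pools inhibited and recovered days.

The fading is probably due to rapamycin precipitating, although the drug could instead break down or the seedlings could adapt. Daily measurements reveal it whichever cause is right.

Mark each root tip on the back of the plate at transfer and every day for six days, then scan and measure between the marks. Keep DMSO at 0.1% in both drug and control plates. Divide each day's growth on the drug by the same line's growth on solvent alone that day. Use daily increments, because cumulative lengths carry early inhibition forward and blur recovery. A ratio that dips and then returns towards 1 means that the total dilutes an early effect.

If inhibition fades and you need to compare lines, check whether the early dip is large and repeatable enough to separate them. If so, the first thing to try is one shared window while the drug still acts, probably the first day or two. Read any difference as an early response, which may not reflect lasting sensitivity. For sustained inhibition of rapamycin's target, TOR kinase, include a dose series of AZD-8055, which acts by a different mechanism and halves wild-type Arabidopsis root growth at about 0.6 µM.

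Don't assume that rapamycin's fading carries over to lower doses, other media, liquid culture, other species or lines with altered sensitivity. Check the time course for each line under your own conditions.

A final measurement is still right when inhibition holds steady, as it does with AZD-8055, or when your question is simply how much the root grows in six days after one dose. An early window is not automatically better, since low doses of stable inhibitors take longer to reach their full effect.

Let the daily ratios decide. If they hold steady throughout, or fall and stay down, use total growth. If they dip and then return towards 1, report the time course and try comparing lines over the days when the drug still acts.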